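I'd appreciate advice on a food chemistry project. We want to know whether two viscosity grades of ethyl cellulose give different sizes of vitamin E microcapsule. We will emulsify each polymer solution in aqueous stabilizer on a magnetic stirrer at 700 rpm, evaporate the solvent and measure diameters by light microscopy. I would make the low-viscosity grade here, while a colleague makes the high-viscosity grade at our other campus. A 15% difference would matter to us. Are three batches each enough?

The allocation matters more than the number of batches. Each grade would have its own stirrer, so no amount of replication could separate grade from equipment. With PEG-PLGA microparticles, two magnetic stirrers at the same setting can give mean diameters that differ by about a third, roughly twice your threshold. This is known for a single pair of models and one recipe. It may not carry over to ethyl cellulose at 700 rpm, but you should check before assuming you are unaffected.

I would proceed as follows.

1. Bring both grades to one campus and use one physical stirrer. Keep the bar, vessel and any addition needle the same throughout.

2. Take the low-viscosity recipe as your reference. Prepare it three separate times and measure at least 200 capsules from each preparation.

3. Look at the variation among the three means, which should be much smaller than 15%. A broad range of individual capsule sizes does not mean that the batches disagree.

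4. Prepare three high-viscosity batches on that setup and compare the grades, counting each batch mean as one observation.

If the work has to be shared between campuses, add these steps before combining any results.

5. Obtain three reference batches from each stirrer with the same setting and accessories. Measure how fast the bar really turns and how warm the bath gets, so that a slow or warm unit shows up.

6. Compare the mean diameters. When both the gap and the batch scatter are far below 15%, you can use either stirrer under these conditions.

7. Should the gap exceed the scatter, start by trying both grades on both stirrers, with grade, stirrer and their interaction in the model. At three batches per combination, that means twelve batches instead of six.

Shipping a jar of polymer is much less work. Ask your colleague to send the high-viscosity grade, and make all six batches on your stirrer.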